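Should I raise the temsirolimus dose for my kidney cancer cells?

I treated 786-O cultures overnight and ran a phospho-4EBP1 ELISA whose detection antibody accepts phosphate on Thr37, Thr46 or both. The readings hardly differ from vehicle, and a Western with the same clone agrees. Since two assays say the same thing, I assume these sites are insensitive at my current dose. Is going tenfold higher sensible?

Hold the dose. Both assays share a blind spot: 4EBP1 carrying one phosphate can accumulate as 4EBP1 carrying two disappears, and your clone counts both. Repeat the treatment with SILAC labelling, making vehicle cells light and drugged cells heavy. Pool equal protein, cut it with a protease that spares the epitope and keeps the threonines together, and pull down the peptides with that clone. Read heavy/light by mass spectrometry for each phosphorylation state, normalising to total 4EBP1. If the two-phosphate peptide drops, your present dose already affects these sites.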